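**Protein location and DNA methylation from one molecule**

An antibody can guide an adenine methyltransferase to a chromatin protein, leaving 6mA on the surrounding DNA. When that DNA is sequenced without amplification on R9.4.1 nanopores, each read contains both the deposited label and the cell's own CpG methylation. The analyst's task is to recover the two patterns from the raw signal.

Treat the marks as two calling problems. Although Megalodon's all-context model outputs both, neighbouring 6mA severely weakens its CpG discrimination. Hidden Markov model callers remain accurate even without representing 6mA, so obtain CpG states from Nanopolish or nanoHiMe. Accept log-likelihood ratios of at least 1.5 as methylated and at most −1.5 as unmethylated, omitting the rest. Detect 6mA separately, preferably with nanoHiMe, over roughly 50-bp windows, and merge by read and coordinate. The evidence is narrow and specific to R9.4.1, so verify against bisulfite data within labelled regions.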